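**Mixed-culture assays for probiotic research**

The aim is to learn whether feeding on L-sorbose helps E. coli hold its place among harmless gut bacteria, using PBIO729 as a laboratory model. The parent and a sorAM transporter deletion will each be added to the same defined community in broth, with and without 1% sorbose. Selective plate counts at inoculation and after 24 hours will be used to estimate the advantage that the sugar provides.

A transporter deletion is the customary non-using control, but PBIO729 lacking sorAM still feeds on 1% sorbose. Comparing it with the parent can make a useful pathway look worthless.

1. Delete the reductase gene sorE in frame and confirm by complementation. This stops sorbose use while preserving growth on glucose and in LB.
2. Incubate parent and mutant in minimal medium with 1% sorbose, glucose or no carbon for about 72 hours, so that slow feeding is not missed.
3. For each strain alone in broth, divide the growth-curve area with sorbose by the area without. Clearly exceeding one indicates use. Expect the sorE mutant to fall below one, since 1% sorbose inhibits it.
4. Try lower doses, without counting on finding one that helps the parent and spares the mutant.
5. Include sugar-free communities to reveal general fitness defects. They cannot separate nutrition from sensitivity, as both vanish without sorbose.
6. Run the competition with the sorE mutant, and at any inhibitory dose attribute its disadvantage jointly to lost nutrition and sensitivity.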